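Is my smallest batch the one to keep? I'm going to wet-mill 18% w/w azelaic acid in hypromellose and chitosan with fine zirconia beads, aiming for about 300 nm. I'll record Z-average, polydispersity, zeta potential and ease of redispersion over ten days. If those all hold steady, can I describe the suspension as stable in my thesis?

Those light-scattering readings come mainly from the abundant nanoparticles, so they can hold steady while micron-sized needles grow. Below about 400 nm, these suspensions usually contain needles straight after milling, and warmth makes coarser ones fail too.

Mill gently instead, using 0.45–0.55 mm polystyrene beads and continuous cooling. Inspect undiluted films under a microscope at 200× and 500×, fresh and after ten days sealed at room temperature and 40 °C. Discard any batch with needles longer than 2 µm, and compare steadiness only among the rest.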